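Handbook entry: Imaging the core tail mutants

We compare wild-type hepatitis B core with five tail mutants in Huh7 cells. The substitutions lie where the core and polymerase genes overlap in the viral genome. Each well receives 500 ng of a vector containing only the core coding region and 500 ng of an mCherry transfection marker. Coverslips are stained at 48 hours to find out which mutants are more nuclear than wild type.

1. Use the usual 1:1 mixture. The second plasmid needs limiting when it supplies polymerase, which tends to hold core in the cytoplasm and mask nuclear mutants. Here it encodes mCherry, and neither plasmid makes polymerase, so that restriction does not apply.

2. Run wild type at a few doses and times when first setting up. It can be substantially nuclear early or when weakly expressed, and another lab's baseline may not match ours.

3. Give mutants and wild type the same DNA dose, fixation time and antibody, because differences in these can resemble a phenotype.

4. Blot a parallel well for core. A poorly expressed mutant may look nuclear simply because there is less of it.

5. Code the coverslips and classify about 500 core-positive cells per sample as mainly nuclear, mainly cytoplasmic or mixed. Coding keeps expectations out of borderline calls.

6. Complete three independent experiments and report shifts against matched wild type. Use fractionation as a second line of evidence, allowing that it may miss small changes.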